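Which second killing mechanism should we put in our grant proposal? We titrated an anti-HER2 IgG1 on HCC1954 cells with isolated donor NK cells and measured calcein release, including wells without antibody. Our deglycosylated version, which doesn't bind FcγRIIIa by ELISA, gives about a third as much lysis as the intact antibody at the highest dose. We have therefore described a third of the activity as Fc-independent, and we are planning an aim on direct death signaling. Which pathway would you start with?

Curves like yours can arise when a greatly weakened Fc meets very sensitive effectors. With primary NK cells, a deglycosylated antibody can act at a few hundred times the parent's concentration despite being negative in binding assays. Your missing third could be entirely Fc-dependent, so test that before choosing a pathway.

Recalculate both series as 100 × (sample − spontaneous)/(maximum − spontaneous), subtracting only the lysis from effectors without antibody. Plot them together for each donor. If the deglycosylated curve leaves baseline around where the parent plateaus, it looks like a weak version of the same antibody. Report its top-dose lysis and concentration shift at equal lysis.

Then repeat the titration with CD16 blockade, with a clean F(ab')2 fragment, and with antibody-treated targets lacking effectors. If blockade removes the extra killing and the other two conditions show none, these data don't support a direct-death aim.

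Check purity as well. Collective weak Fc contacts are an unproven explanation, and roughly 0.5% remaining glycosylated antibody could do much the same thing.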